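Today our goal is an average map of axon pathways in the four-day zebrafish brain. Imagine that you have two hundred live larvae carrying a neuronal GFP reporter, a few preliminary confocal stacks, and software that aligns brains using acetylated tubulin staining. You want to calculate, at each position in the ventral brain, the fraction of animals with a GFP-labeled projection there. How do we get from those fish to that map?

Your map needs many brains with clearly visible undersides, and software cannot restore what the eyes and jaw have hidden. You could fix in paraformaldehyde and dissect, but at perhaps five minutes a fish, that is about seventeen hours.

So your most important decision comes at fixation. Use trichloroacetic acid, or TCA, and a short digestion will free the whole batch of brains. The likely reason is that TCA leaves connective tissue without fixative cross-links. Don't count on the same behavior after paraformaldehyde.

Start with PBST, which here is phosphate-buffered saline with 1% Triton X-100. Put anesthetized larvae into 2% TCA in PBST overnight at 4°C. Wash several times, then rock them in collagenase, 1 mg/mL in plain buffered saline, for ten to twenty minutes. Watch them! When they begin coming apart, or twenty minutes is up, stop with several PBST washes. Now swirl them gently in a dish of PBST. You will see loose eyes and brains, often trailing spinal cord.

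Collect those brains and block for an hour in PBST with 5% normal goat serum and 2% bovine serum albumin. You need neither methanol nor proteinase K. Add antibodies to GFP and acetylated tubulin at 1:1,000, wash, and follow with secondaries at 1:500, giving each incubation a night at 4°C. Mount in buffered saline in a well of layered electrical tape, and slide the coverslip to roll each brain ventral side up. Then image, align, and calculate your fractions.

The support for this preparation is qualitative, so rehearse it. Try ten, fifteen and twenty minutes at room temperature, count intact brains, and look for continuous commissures. A torn-off region would enter your map as absent axons. Remember, too, that TCA blurs bright-field anatomy and spoils some antigens, so compare any new antibody with a paraformaldehyde control.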